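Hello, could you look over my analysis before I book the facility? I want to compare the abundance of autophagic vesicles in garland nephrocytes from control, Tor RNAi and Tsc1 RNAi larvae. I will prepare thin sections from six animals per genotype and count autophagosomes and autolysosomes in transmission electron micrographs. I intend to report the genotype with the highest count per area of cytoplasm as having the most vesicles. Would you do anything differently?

Most people would simply count the vesicles, and here that is right. Reversed rankings arise with GFP-mCherry-Atg8a fluorescence, which Tor knockdown dims and Tsc1 knockdown brightens in these cells, although results differ by lab and users should check their own controls. Your micrographs show the structures directly, with no reporter involved. Sample fields systematically, code the images, and identify autophagosomes and autolysosomes by fixed morphological criteria. Divide each count by cytoplasmic area and calculate one value per animal. Book the session, and read higher counts as more vesicles.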